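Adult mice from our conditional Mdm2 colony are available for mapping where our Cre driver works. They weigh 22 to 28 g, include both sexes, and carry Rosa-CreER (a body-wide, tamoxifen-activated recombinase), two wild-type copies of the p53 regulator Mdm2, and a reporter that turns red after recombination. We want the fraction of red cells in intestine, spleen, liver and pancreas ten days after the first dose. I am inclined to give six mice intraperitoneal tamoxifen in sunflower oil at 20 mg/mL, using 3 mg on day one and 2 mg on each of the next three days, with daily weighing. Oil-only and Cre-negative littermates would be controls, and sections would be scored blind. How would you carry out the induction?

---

Losing Mdm2 throughout the body would unleash p53 and could kill mice within days, well before our endpoint. These animals, however, have two wild-type copies, so Cre has nothing to remove at that locus. The colony they come from does not create that danger.

Tamoxifen has effects of its own, including reduced appetite, oestrogen receptor modulation and gut injury at high doses. For mice of 22 to 28 g, 3 mg is about 107 to 136 mg/kg, and 2 mg is about 71 to 91 mg/kg. A total of 9 mg over four days is within ordinary adult induction practice. Lighter mice, often the females, receive up to about a quarter more per gram, which is acceptable for mapping, and daily weighing will show how they tolerate it.

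The oil can irritate the peritoneum, which matters because we want pancreas and spleen. At 20 mg/mL, though, we inject only 150 microlitres once and 100 microlitres three times. These are routine volumes, and mild surface inflammation should barely alter the fraction of red cells within an organ. Oil-only mice will show recombination without tamoxifen, while Cre-negative littermates will show background fluorescence.

Activated CreER can itself stress dividing cells, particularly in blood-forming tissue, but a short course in adults is usually tolerated, and we have about a week between the last dose and collection. That interval also lets red protein accumulate. The intestinal lining renews in three to five days, so its signal will largely reflect recombined stem cells and their descendants, which is appropriate for a day-ten map.

None of this gives us reason to change the induction, and we can be fairly confident in it. We would give the six mice 150 microlitres of the fully dissolved tamoxifen intraperitoneally on day one and 100 microlitres on days two to four, run the controls alongside, weigh daily, and collect the four tissues ten days after the first dose for blind scoring.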